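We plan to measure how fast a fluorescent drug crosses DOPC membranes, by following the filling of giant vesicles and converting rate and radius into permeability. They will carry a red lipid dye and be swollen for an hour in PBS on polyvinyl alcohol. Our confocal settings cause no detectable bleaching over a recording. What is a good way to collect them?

Fading would normally be my first question, but your settings dispose of it. What catches my eye is that the calculation assumes isolated objects, while the preparation grows them side by side. If a medium makes neighbours crowd together on their support, shaking may remove them still joined.

PBS has that effect on DOPC, for reasons not established. The loose spheres seen in low salt become packed, attached domes, and tapping sheds them as clusters. A vesicle within one is partly screened from the drug, so you could underestimate permeability.

To get singles in saline, use little lipid and harvest by gentle pipetting. Begin at about 1.3 µg/cm², spread uniformly and vacuum dried for at least two hours. After swelling in 1 ml, slowly draw 200 µl in and out just above the film. Don't tap, and don't sonicate, which leaves smaller vesicles containing tubules. Move the suspension with a cut tip onto beta-casein-treated glass, and confirm that the rings stand apart before adding drug.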